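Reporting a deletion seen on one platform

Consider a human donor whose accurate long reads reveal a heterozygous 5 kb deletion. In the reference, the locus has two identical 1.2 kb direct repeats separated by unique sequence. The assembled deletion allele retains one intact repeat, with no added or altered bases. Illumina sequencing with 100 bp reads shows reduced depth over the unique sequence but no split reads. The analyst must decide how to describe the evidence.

The absence of split reads is expected here. In general, it can also mean that a recognisable junction was sequenced badly, so an analyst would measure junction distinctiveness and error-free coverage before naming a cause. In this case the assembled allele settles the matter. The surviving repeat matches both originals and is twelve times the read length, so no read can connect its two unique flanks. Better sequencing would not change that. Report the deletion from the long reads, cite the reduced depth as corroboration, and attribute the missing split reads to repeat identity.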